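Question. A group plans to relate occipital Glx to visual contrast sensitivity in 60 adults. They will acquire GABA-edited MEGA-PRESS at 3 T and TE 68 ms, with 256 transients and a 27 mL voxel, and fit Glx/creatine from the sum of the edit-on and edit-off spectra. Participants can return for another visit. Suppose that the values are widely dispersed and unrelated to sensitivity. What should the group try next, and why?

Model answer. The target is being read from an acquisition designed for something else, under conditions that weaken it and leave other signals on top of it. Such estimates may carry errors that differ between individuals, and these pull correlations towards zero. Here the target is Glx at a long echo time, so a null result could wrongly be taken to mean that Glx is irrelevant to vision.

There is a specific reason for suspicion. In adult HERMES at TE 80 ms, Glx from the sum can show greater between-subject variation than Glx from the GABA difference spectrum, and can depend on linewidth, even though it uses every transient without subtraction. Overlap is a plausible but untested explanation. Neither estimate reliably ranks people as short-TE PRESS does, so rescaling cannot make either a substitute. Laboratories disagree, however, and MEGA-PRESS may behave differently.

The group should first fit the difference spectra and compare the two measures' coefficients of variation and correlations with linewidth. Greater dispersion in the same people would suggest measurement noise. They should then repeat the visual test with short-TE PRESS and MEGA-PRESS in one voxel, treat PRESS as primary, and accept an edited-scan estimate only if its consistency intraclass correlation with PRESS exceeds about 0.75.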